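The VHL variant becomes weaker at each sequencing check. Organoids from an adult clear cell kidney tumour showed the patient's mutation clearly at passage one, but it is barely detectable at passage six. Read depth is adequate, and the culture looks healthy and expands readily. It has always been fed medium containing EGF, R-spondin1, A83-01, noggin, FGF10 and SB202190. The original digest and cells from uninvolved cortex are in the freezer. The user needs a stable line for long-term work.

Restart from the frozen digest, omitting R-spondin1 and A83-01 from the outset and keeping EGF at 50 ng/mL. Retain 10 µM SB202190, drop noggin and FGF10, and give 10 µM Y-27632 for the first seven days.

Normal kidney cells have probably displaced the cancer. They gain from R-spondin1 and A83-01, which the carcinoma can usually do without, even with no mutations in those pathways. Do not try to select VHL-mutant cells by withholding EGF, as most still depend on it.

Check your own material by seeding digest and cortex at equal density in the old medium and in versions missing one ingredient apiece. After a fortnight, calculate each count as a fraction of that sample's count in the old medium. A useful omission leaves the tumour near one, preserves its morphology and pulls the cortex down. Confirm that the omissions are tolerated together through several splits.

How strongly this protects a mixed culture is not established. Continue following the variant and 3p loss, and compare histology with the original specimen.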